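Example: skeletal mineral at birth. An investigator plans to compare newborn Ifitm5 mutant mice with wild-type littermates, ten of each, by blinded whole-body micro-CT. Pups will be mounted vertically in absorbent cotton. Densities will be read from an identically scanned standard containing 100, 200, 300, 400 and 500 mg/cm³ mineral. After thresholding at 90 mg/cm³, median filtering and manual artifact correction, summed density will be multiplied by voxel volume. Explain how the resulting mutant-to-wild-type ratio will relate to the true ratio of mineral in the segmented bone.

Summed calibrated density multiplied by voxel volume gives the mineral mass within the segmented region. Any proportional calibration error common to both groups cancels in the ratio, so distortion requires an error that depends on density or genotype.

One candidate is saturation. If the densest voxels exceeded the CT value scale, the more mineralised group would lose more signal and the ratio would move towards one. This would require an appreciable share of the mineral to lie above the ceiling. Newborn mouse bone is thin, porous and incompletely mineralised, and partial-volume averaging lowers its readings further, whereas ordinary scanner settings accommodate adult cortex at roughly 1,000 mg/cm³ or more. The top standard of 500 mg/cm³ is not a detector limit. Voxels above it need only a modest extrapolation of a nearly linear response, with little beam hardening in so small a specimen.

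A second candidate is segmentation. The 90 mg/cm³ threshold and median filter omit some faint or very thin bone, possibly more in a poorly mineralised mutant. That could matter for a claim about all the mineral in the body, but the quantity here is the mineral within the segmented bone. Filtering alters edge values in much the same way in both groups, and the cotton lies well below threshold.

The measured mutant-to-wild-type ratio should therefore closely match the true ratio of mineral in the segmented bone, without appreciable compression. A true ratio of 0.80, for example, should read as about 0.80.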